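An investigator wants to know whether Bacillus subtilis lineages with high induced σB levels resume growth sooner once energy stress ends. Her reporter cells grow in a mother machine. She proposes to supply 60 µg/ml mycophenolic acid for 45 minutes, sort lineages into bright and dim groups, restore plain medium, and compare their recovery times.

Would her groups represent induced σB levels?

They would mostly reflect baseline differences. Mycophenolic acid needs about 190 minutes to reach half-maximal signal, whereas 40 µM CCCP needs about 20.

When should she restore plain medium?

She should wait for the sustained plateau, provisionally 6–8 hours after arrival. A drug-only pilot lasting at least 10 hours should confirm when the mean stays above 90% of its full rise.

How should she assign the groups?

She should average each lineage's last four to six plateau frames before washout, subtract its pre-stress baseline, and sort those values.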